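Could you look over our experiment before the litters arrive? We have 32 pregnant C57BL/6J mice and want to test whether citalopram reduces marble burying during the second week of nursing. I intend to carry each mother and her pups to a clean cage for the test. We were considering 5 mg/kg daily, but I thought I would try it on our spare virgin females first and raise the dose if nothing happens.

The change that matters most is testing each mother alone. With pups, expect about one marble in 20 even in a clean cage, leaving the drug nothing to reduce.

Equalize litters to six and test on day 10. Keep the pups warm in another room, acclimate the dam for 30 minutes on 5 cm of sawdust, and offer 20 marbles for 20 minutes. Score those at least two-thirds covered, holding separation time constant.

Skip the virgin screen. Five daily intraperitoneal doses of 5 mg/kg, the last 30 minutes before testing, can return separated dams to nearly the pups-present level without affecting virgins.

This rests on limited evidence, so use your first dams to compare untreated burying with and without pups. That gap approximates your largest possible effect. You will need about 16 × (SD / expected difference)² dams per group for 80% power, which will tell you whether 32 is enough.

Finally, verify that vehicle counts are comfortably above the floor, compare rotarod and activity among dams, and report burying during pup separation.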